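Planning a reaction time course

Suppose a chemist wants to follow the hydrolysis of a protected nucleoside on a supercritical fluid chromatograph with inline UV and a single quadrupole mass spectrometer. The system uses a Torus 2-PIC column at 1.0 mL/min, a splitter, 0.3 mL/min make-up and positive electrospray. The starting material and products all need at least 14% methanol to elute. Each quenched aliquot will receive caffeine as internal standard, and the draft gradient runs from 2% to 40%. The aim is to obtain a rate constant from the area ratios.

Begin this gradient at about 10% methanol. A 2% start is customary because it retains the early standard, with make-up flow trusted to steady the spray. On Torus 2-PIC and Diol columns under these conditions, however, caffeine gives erratic MS areas, with a relative standard deviation (RSD) of about 15%, even though its retention time is stable. The likely cause is pulsing of the spray while the mobile phase is mostly CO2. Every point in the time course is divided by a caffeine area, so every point inherits that scatter.

Compounds needing 14% modifier or more leave room for a higher start. The evidence that 10% reduces the scatter without harming separation is anecdotal, but the change costs little during development and shortens the gradient. Verify it as follows, and do so beforehand if changing would require revalidation.

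1. Inject one mixture six times from 2% and six times from about 10%, recording both MS and UV.
2. Calculate the area RSD, 100 × standard deviation / mean, for caffeine and a later UV-absorbing analyte in each detector. Scatter confined to caffeine's MS signal points to the MS end.
3. Confirm that the higher start reduces this scatter and leaves the earliest analytes separated.

If the UV areas scatter too, or the higher start makes no difference, examine the diluent, injection volume, points per peak and integration. If early scatter is present but the separation demands a low start, try a standard that elutes among the analytes. Its benefit here is unproven, so measure its precision as well.

Should 2% turn out to be precise on your instrument, it can stay. Otherwise, when 10% gives steadier caffeine areas and the peaks remain resolved, run the whole time course from 10%.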